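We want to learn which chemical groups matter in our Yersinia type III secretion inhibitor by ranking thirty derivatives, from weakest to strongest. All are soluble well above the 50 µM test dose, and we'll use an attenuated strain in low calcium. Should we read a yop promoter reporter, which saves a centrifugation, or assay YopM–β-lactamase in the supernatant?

Precipitation often spoils such rankings, but your solubility margin removes that worry. The real difference is that one option reports a knock-on effect, and these can remain at full strength on much reduced input. Virologists meet this when cells supplied with extra replication proteins glow normally despite receiving less reporter genome, probably because the surplus offsets competition from defective genomes.

Your promoter could similarly stay bright on diminished secretion. Moderately active derivatives would tie with inactive ones, and you would label a chemical group essential when it merely helps.

Choose the supernatant assay for all thirty. On limited evidence, promoter feedback requires about 70% inhibition, so derivatives giving 30–50% can be invisible at any cutoff. Incubate for two hours at 37 °C, centrifuge, and develop the supernatants with nitrocefin for 30 minutes. Allowing for cell density, rank by 1 − (compound − null)/(vehicle − null), using absorbance at 490 nm and a secretion-null control, once you have excluded inhibition of β-lactamase itself.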